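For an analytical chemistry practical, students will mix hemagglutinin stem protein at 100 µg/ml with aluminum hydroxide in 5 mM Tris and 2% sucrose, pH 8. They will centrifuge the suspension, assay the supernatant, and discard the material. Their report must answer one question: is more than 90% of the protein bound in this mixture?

An adsorption assay measures the share of protein bound in the buffer tested, and it does not measure immune potency.

Question 1. When does that distinction cause trouble?

It matters when binding is used to choose a vaccine or an alum benchmark. In mice, stem protein on alum elicits less antibody and weaker protection in NaCl-free Tris–sucrose than with 140 mM NaCl, even though both exceed 90% adsorption.

Question 2. Does it cause trouble in this practical?

No. The report concerns binding alone, and nobody will infer potency from it. Measuring in the stated buffer answers the question directly, with no need for added salt or animals.

Question 3. How should the students reach their answer?

They should prepare standards in the same buffer and process a control without alum to account for handling losses. The bound fraction is one minus the ratio of sample supernatant concentration to control concentration. With full recovery in the control, they should report more than 90% bound if the supernatant contains less than 10 µg/ml.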